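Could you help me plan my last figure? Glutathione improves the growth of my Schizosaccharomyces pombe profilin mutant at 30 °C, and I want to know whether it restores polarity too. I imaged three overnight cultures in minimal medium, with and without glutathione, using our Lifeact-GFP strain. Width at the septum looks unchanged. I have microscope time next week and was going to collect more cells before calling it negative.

Spend that session on untagged cells too, because Lifeact may already be partly correcting shape and hiding glutathione's effect. Evidence for this is thin, so check directly. Image calcofluor-stained mutant and wild type, with and without reporter and glutathione. For each replicate, calculate untreated minus treated width, then subtract tagged from untagged rescue and report a confidence interval. If Lifeact shifts baseline or response, trust the untagged cells. If those also show nothing, delete a glutathione-degrading enzyme and repeat, including untreated double mutants. Stronger rescue would suggest that intact glutathione acts.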